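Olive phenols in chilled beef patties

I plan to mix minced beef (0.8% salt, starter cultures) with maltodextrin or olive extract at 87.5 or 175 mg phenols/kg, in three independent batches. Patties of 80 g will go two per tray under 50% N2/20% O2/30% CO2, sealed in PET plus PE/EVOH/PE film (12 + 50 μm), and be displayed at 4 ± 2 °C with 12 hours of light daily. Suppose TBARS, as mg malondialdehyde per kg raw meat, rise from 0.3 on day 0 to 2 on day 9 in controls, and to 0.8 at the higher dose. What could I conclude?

I am looking at a rise of 1.7 mg/kg in the controls against 0.5 mg/kg at the higher dose, assuming both start near 0.3. With 20% oxygen, salt, mincing and daily light, that much oxidation in the controls is plausible, and olive phenols can slow it by scavenging radicals and binding iron.

Since the results are per kilogram of meat, I wonder whether drying could inflate the later values. To turn 0.3 into 2 by concentration alone, the patties would have to lose 85% of their mass, which is more than all the water they contain. Even the gap between 0.8 and 2 would require the controls to end at 40% of the treated patties' weight. These are sealed, chilled packs whose polyethylene layers are a good moisture barrier, so I would roughly expect losses of a few percent at most from condensation and drip, similar across treatments. That would shift a reading of 2 by about 0.1 or less, so I can dismiss it.

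Could the extract be distorting the colour reaction instead? TBARS is not fully specific for malondialdehyde, but pigments and sugars generally add absorbance, which would understate the protection. The phenols would have to suppress about 60% of the assay response to create this difference, which seems unlikely at 175 mg/kg after dilution during extraction.

I would conclude that the higher dose of olive extract slowed lipid oxidation under these display conditions, giving day 9 TBARS about 60% below the maltodextrin control and cutting the rise by about 70%. The controls reached a level often associated with noticeable rancidity in beef, while the treated patties stayed well below it. I would need the 87.5 mg/kg values to describe a dose response, and sensory, colour and microbial results before claiming a longer overall shelf life.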